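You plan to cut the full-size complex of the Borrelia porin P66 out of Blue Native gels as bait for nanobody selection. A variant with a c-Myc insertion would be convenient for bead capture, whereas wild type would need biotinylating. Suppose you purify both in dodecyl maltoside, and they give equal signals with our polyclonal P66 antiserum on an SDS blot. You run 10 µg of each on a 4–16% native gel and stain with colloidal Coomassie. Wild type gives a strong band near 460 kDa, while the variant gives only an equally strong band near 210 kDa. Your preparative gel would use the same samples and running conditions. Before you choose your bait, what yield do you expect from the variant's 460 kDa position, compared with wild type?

The variant gives a strong band near 210 kDa and nothing visible near 460 kDa, while the same load of wild type gives a strong 460 kDa band. The preparative gel would use the same samples and conditions, so the analytical gel is effectively a small trial of that purification.

I should consider whether full-size variant could be present but hidden. Equal SDS blot signals suggest similar amounts of P66, although they say nothing about assembly. A buried Myc epitope is irrelevant because the native gel was stained with Coomassie. A short insertion should not abolish dye binding, and the strong lower band shows that the variant stains well. Major loss in the well is also unlikely, since that band accounts for about as much material as the wild-type band.

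Detergent and bound dye make native masses approximate, but a small tag is unlikely to halve the apparent mass of an otherwise unchanged complex. A smaller assembly is the likelier explanation. The variant might be intact in solution and fall apart during electrophoresis, but the preparative run would impose the same stress. Heavier loading could favour association somewhat, yet scaling up the same stock gives little reason to expect a wholesale shift.

Colloidal Coomassie can reveal some tens of nanograms in a band. Against a strong band containing several micrograms, an empty position implies roughly a percent or less, or perhaps a few percent if the material is smeared. That is an upper limit and provides no evidence that any complex is there.

I expect essentially no usable yield from the variant's 460 kDa position, at most a few percent of wild type and possibly none. I would choose wild type and biotinylate it, checking once that the labelled material still runs near 460 kDa before cutting the bait. I am very confident about the yield forecast, though less sure why the insertion changes the complex.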